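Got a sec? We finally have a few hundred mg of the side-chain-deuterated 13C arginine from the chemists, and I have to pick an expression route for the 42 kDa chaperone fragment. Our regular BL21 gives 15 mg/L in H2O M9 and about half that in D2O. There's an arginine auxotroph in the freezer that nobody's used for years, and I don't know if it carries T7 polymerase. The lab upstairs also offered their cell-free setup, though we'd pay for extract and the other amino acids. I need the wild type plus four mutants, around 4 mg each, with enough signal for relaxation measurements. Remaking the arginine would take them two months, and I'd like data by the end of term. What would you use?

I'd use your regular BL21, provided a pilot confirms incorporation. Supplied arginine represses its own synthesis, so with a generous dose you can often reach about 90% without an auxotroph. Labeling can fall steeply below roughly 80 mg/L free arginine, so if label is tight, shrink the cultures and keep the concentration.

That threshold may not hold in your setup, especially in D2O, so pilot in the medium you'll use. Grow 25 mL cultures with 100 and 150 mg/L label (1.2 times the mass for the hydrochloride), added 30 to 60 minutes before a short induction, and check by MS. Then make the wild type and test the actual relaxation experiment before committing to the mutants. Your 4 mg gives about 0.3 mM in a 300 µL Shigemi tube.

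- Start in H2O if your experiment tolerates a protonated background. Five 350 mL cultures should give about 5 mg each and use 175 to 260 mg of label.
- Use D2O from the outset if you need to suppress relaxation from neighboring protons, which is likely for proton-detected work at 42 kDa. Five 600 mL cultures need 300 to 450 mg, leaving you little or no reserve.
- Choose cell-free if you need D2O-level deuteration but lack the label, or if incorporation is poor. It typically needs only tens of milligrams of arginine per sample, though deuterated amino acids add cost. Ask for a small unlabeled trial now to check yield and folding.

I'd skip the auxotroph, since validating it could take weeks. Check each mutant's soluble yield without label first, and hold back about 50 mg for a cell-free rescue.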